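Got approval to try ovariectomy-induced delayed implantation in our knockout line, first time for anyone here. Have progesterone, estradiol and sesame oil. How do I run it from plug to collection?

Counting the plug as day 1, ovariectomize at 8 to 9 am on day 4, before the estrogen rise. Remove all ovarian tissue while sparing the oviducts, and give analgesia. Inject 2 mg progesterone subcutaneously in 100 µl sesame oil daily on days 5 through 7.

On day 7, activate with 25 ng estradiol alongside the progesterone. Dissolve it in ethanol, then dilute in oil to 250 ng/ml for a 100 µl dose. Use separate syringes, since traces can break the delay.

After 24 hours, inject 100 µl of 1% Chicago Sky Blue intravenously, euthanize three minutes later and count bands. Flush bandless horns to confirm embryos were present.

Pilot this in wild types, including progesterone-only controls, which should yield dormant blastocysts without bands. If those implant, suspect late surgery or ovarian remnants.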